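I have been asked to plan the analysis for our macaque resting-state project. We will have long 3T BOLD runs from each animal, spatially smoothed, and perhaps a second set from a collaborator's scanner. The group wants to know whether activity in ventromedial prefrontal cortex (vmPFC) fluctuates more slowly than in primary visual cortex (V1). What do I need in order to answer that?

A rushed answer would call any slow vmPFC estimate a lower bound, assuming that weak signal merely adds white noise. Yet in smoothed 3T scans of people watching television, vmPFC voxels with lower temporal signal-to-noise ratio (tSNR) tend to decay more slowly. Labs do not all get that result, and it isn't established for monkeys or rest, so I need to look for it here.

First I'll get tSNR for every voxel, dividing the mean before denoising by the temporal standard deviation. I'll fit a·exp(−bt) + c to the autocorrelation over lags up to 100 seconds, take the time at which the curve hits 0.1, and flag curves that never get there.

The step that matters most is plotting those times against tSNR for each animal, within each region and across both. With no trend, I keep the unadjusted map. With a rising trend, I treat low-tSNR estimates as possibly too short. A consistently falling trend won't tell me whether I have artifact or slow tissue, but it gives me three more jobs.

1. I'll regress decay time on tSNR across vmPFC voxels, separately for each dataset, and show the maps before and after. I need both because the regression could strip out real biology and hasn't been shown to improve accuracy.
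2. If the collaborator's scans arrive, I'll correlate our adjusted maps. Reproducible structure should remain, though an artifact tied to anatomy could repeat too.
3. I'll compare vmPFC with V1 in the same animals. That alone doesn't control for signal quality, so I'll try it again with tSNR-matched voxels, a reasonable step of unproven benefit.

In that case, I'll build the report on whatever holds with and without adjustment and list the rest as unresolved.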